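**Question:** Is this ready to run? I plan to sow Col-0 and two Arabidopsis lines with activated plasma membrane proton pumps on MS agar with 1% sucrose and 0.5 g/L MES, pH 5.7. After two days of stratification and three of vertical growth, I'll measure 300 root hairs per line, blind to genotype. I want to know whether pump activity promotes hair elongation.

**Best answer:** Your lines differ in how much they discharge into their surroundings, and nothing on a plate carries that discharge away. Uncleared output tends to accumulate until it governs the process being measured. Electrochemists meet something similar when a nickel-based glucose electrode fades over repeated scans, possibly because the oxidised sugar stays stuck to it.

Your product is acid, collecting in the agar, and low external pH happens to shorten root hairs, even in wild type. Your MES is only about 2.5 mM, too little to protect the activated lines from themselves. Expect their hairs to start faster, stop earlier and finish shorter, inviting the mistaken conclusion that the pump itself inhibits elongation.

So it needs one addition, because buffer strength can reverse this ranking. Keep your standard plates, and also sow every line on 10 mM MES, which is 1.95 g/L anhydrous or 2.13 g/L monohydrate. Adjust to pH 5.7 with KOH, and consider matching potassium between the media. Image everything at the same age and calculate mutant minus wild-type length on each. If acidification explains a deficit, it should disappear or reverse at 10 mM.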